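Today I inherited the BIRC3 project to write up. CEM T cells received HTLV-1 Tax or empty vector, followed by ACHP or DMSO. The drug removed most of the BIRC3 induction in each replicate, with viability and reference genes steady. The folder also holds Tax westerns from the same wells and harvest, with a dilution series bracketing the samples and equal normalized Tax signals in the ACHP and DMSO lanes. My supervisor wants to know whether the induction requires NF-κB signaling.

Before drafting, I should ask whether the treated cells had as much inducer as the controls. In T cells, Tax can become unstable when NF-κB is shut down, even if its promoter ignores NF-κB and its message holds steady. Inhibitors, dominant-negative IκBα and NF-κB-defective mutants can then all lower a target merely by lowering Tax. Not every group sees this, which is why one checks one's own samples.

Here the westerns answer that. They come from the cultures that supplied the RNA, the dilution series lets me confirm that the signal is linear, and Tax is level. The comparison is already at matched protein, so there is no reason to build a plasmid dose curve or adjust anything.

I'll run the ordinary ΔΔCt analysis, comparing Tax with empty vector within each treatment, and show the replicates with the blot beside them. My sentence will be: "IKK2 inhibition reduced BIRC3 induction without altering Tax abundance, supporting a requirement for NF-κB signaling downstream of Tax."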